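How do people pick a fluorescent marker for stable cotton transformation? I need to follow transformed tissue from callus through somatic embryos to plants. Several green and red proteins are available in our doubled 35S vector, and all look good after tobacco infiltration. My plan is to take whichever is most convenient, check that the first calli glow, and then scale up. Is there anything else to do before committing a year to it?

Best answer: Move your deciding check to the embryo stage. Variants that look alike in callus can separate later. G3GFP becomes pale in somatic embryos, yet sfGFP and Clover remain strong at four months with the same vector and promoter. Fading therefore should not be read straight away as 35S switching off.

For green, use sfGFP or Clover. For red screening, tdTomato is the first choice, with the smaller mCherry useful for fusions. Avoid depending on mRuby2, which starts weak in callus and becomes barely detectable. These are qualitative rankings from a single cultivar, so confirm them in yours.

To do so, regenerate several independent lines of your candidate next to a proven protein of that color in the same vector. Record callus, equivalent embryo stages and organs without changing the settings. Subtract the signal of empty-vector tissue and follow the candidate-to-reference ratio. If it declines across lines with differentiation, change the protein. If both reporters dim, investigate the promoter or tissue.

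Check faint material by PCR and western blot before discarding it, and verify that fluorescence follows the transgene in progeny.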